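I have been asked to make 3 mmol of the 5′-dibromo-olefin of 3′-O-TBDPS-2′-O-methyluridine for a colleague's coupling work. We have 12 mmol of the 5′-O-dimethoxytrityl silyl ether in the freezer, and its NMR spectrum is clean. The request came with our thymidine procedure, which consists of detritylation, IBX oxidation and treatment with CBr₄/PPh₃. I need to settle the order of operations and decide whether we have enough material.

I should benzoylate N3 before touching that trityl group. Copying the thymidine route is likely to give mostly a polar product that heating will not convert. The uracil may react with the aldehyde, although that is unproven. The trityl stays on for now because benzoyl chloride would esterify a free hydroxyl.

I will use benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine for 3–4 hours at room temperature. After workup, I will detritylate for an hour with 3% trichloroacetic acid and triethylsilane (3 equivalents) in dichloromethane, wash with bicarbonate and chromatograph. The imide NH signal must be gone before I continue.

Next comes IBX (2.5 equivalents) in acetonitrile, for two hours in a shielded 85 °C bath. I will chill, filter and dry the aldehyde, then drip it into CBr₄ (2 equivalents) and PPh₃ (4), premixed in dichloromethane for 30 minutes at 0 °C. That needs two hours at room temperature.

At roughly 35% overall, I need 3/0.35, or 8.6 mmol, which leaves enough to run a pilot first.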